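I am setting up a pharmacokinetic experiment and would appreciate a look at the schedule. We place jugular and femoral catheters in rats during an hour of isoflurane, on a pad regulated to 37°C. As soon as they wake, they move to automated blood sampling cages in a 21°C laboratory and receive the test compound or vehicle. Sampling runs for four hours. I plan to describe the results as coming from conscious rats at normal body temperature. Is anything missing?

You need temperature measurements to support that description. The pad protects the rats only while they lie on it. Isoflurane dilates skin vessels and reduces heat production, and regulation can lag well behind waking. At 21°C, expect even vehicle animals to drop to around 34.5°C in about 45 minutes, then rewarm over a few hours. That covers much of your sampling window, and cooling can slow drug clearance.

The depth will vary with strain and housing, so run a pilot in the sampling cages themselves. Use implanted loggers set to five-minute intervals, and note the air temperature beside the cages. A rectal check at two hours could miss the lowest point.

Provide a 37°C mat under half of each cage for about six hours, making sure the tether allows access to both sides. For every rat, tabulate its lowest temperature, when that occurred and time under 36°C. Check the values themselves, since agreement with vehicle proves little. Continue recording for 24 hours, and restore warming if temperatures sag.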